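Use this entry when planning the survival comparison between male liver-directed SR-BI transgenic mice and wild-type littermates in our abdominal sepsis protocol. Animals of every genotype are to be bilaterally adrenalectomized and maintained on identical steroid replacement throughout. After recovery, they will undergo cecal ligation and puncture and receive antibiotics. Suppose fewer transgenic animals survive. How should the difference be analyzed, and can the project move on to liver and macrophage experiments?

1. Check which animals the comparison involves. With their glands in place, male overexpressers have severely depleted adrenal lipid and a blunted corticosterone response to sepsis, despite barely expressing the transgene there. Studies of those animals need steroid and vehicle arms in each genotype. Here, all mice lack adrenals and receive the same replacement, so adrenal output cannot differ. The standard comparison between genotypes is appropriate.

2. Confirm from the surgical and dosing records that the protocol was followed. The interpretation rests on every animal having had the same operation and the same replacement schedule.

3. Mix the genotypes within each surgical session, and keep the operator blind to them. Hold ligation length, needle gauge, fluids and antibiotics constant, because each affects the severity of sepsis.

4. Continue replacement unchanged in all animals. There is no need to add a rescue arm or a group with steroids withheld, as the design already removes the difference in hormone supply that would prompt those arms.

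5. Monitor both groups on one schedule and apply the same humane endpoints. Record the time of each death or endpoint, and censor survivors at the end of observation. Unequal monitoring would distort the apparent timing of deaths.

6. Plot Kaplan-Meier curves and compare the genotypes with a log-rank test. Give an effect estimate and its confidence interval so that readers can judge the size of the difference.

7. Read a remaining survival gap as non-adrenal. State the adrenalectomy and replacement beside the result, since they are what justify that reading.

8. Use follow-up experiments to identify the mechanism. If the gap is clear, go ahead with the liver and macrophage work.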